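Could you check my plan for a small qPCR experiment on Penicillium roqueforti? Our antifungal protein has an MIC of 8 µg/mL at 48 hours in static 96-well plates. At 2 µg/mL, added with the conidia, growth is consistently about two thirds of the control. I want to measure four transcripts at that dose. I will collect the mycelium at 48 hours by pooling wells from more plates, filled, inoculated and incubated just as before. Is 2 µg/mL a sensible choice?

Use 2 µg/mL and go ahead with the harvest as planned.

A plate MIC can mislead badly when it is used to set the dose for a different kind of culture. An antifungal protein added at inoculation to strongly shaken flasks can prevent growth at a few percent of its static MIC, so that move calls for a fresh titration. Your mycelium, however, will come from the same plates, under the same conditions and at the same age as your growth readings. You have already measured what this dose does in the culture you will sample.

1. Estimate how many wells you need. Extract RNA from a known number of treated wells, divide the amount required per sample by the yield per well, and round up. Allow a few extra wells for losses during collection.
2. Prepare at least three biological replicates from independent conidial suspensions. Keep your usual medium, well volume and spore density, and use the same protein batch if you can.
3. Add the protein with the conidia, and give control wells an equal volume of its buffer. Distribute both treatments across each plate so that edge evaporation does not favor either.
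4. Read growth at 48 hours, as a routine check that treated wells are again near two thirds of the control.
5. Pool the wells within each treatment and replicate, remove the liquid quickly, and freeze the mycelium. Count each pool as one sample.
6. Extract the RNA, remove genomic DNA, and reverse transcribe equal amounts. Normalize your four transcripts to reference genes that remain stable under treatment.

Report the results as expression after 48 hours of continuous exposure, since a brief treatment could affect the same genes differently.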